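It seems safe to an immunologist that dendritic cells given no antigen present none. With a self protein, however, they probably display fragments of their own copy. Responding T cells are then active already, and feeding the protein adds little. A flat response can therefore mean that the sample supplied the stimulus first.

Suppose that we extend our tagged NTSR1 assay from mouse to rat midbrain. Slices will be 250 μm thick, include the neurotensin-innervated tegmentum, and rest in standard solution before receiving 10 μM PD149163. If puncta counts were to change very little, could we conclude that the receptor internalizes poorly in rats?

Here too, the untreated sample contains the stimulus. Stored neurotensin matches the cells' own protein, and starting puncta match the active T cells. Cutting probably releases the peptide in mice. If it does so in rats, efficient early internalization could pass for poor internalization, so the conclusion must wait for this check.

1. Recover and hold half the slices in 1 μM SR48692, and half without.
2. Remove the antagonist only at imaging, and take drug-free baselines.
3. Apply 10 μM PD149163, which overcomes carryover in mouse slices, and image every 15 minutes for an hour.
4. Compare the groups. If early uptake hid the response, pretreated slices should begin lower and rise further.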